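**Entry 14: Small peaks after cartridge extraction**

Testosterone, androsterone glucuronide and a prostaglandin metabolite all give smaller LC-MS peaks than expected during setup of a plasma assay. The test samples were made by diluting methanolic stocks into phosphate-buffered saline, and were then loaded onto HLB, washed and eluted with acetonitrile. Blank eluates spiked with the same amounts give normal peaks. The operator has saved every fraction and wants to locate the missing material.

**Action:** Trace the loss in the ordinary way. With real plasma, precipitating protein can drag bound analytes into the pellet, which is the reason to digest briefly with proteinase K beforehand. These samples contain only standards, solvent and saline, so a protease would have nothing to release.

Assay the flow-through, the washes and a second elution. If analytes appear in the flow-through, reduce the methanol in the load. If they appear in a wash, weaken it. If they emerge on repeat elution, increase the elution volume.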